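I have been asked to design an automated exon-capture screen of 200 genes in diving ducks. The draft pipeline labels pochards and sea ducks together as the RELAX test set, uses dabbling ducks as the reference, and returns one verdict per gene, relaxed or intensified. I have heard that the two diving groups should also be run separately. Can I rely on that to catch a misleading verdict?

Without those runs, a gene can be called intensified while it is significantly relaxed in one group, since all test branches share one K. Separate runs remove that constraint between the groups and do expose relaxation masked by pooling, though I can't predict how many of our genes will be affected. I'll test pochards and sea ducks individually against identical dabbling branches, never putting either in the other's reference, and correct for multiple testing. Genes with significant opposing shifts will get two verdicts, and genes whose directions agree will keep the pooled one.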